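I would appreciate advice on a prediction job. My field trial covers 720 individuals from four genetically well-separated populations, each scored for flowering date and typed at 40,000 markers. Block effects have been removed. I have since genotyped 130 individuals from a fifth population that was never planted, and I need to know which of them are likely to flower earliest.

Use GBLUP with nothing fixed except the overall mean. Calculate genomic relationships among all 850 individuals, then order the newcomers by predicted genetic value, lowest first.

Correcting for structure seems prudent, yet population labels commonly blunt the ranking within a new population, and fixed principal components occasionally ruin it. A tie under random cross-validation offers no reassurance, because no population is new there.

Results vary between labs, so train on three populations and measure accuracy inside the fourth, rotating through all four. Keep the simple model unless another repeatedly beats it.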